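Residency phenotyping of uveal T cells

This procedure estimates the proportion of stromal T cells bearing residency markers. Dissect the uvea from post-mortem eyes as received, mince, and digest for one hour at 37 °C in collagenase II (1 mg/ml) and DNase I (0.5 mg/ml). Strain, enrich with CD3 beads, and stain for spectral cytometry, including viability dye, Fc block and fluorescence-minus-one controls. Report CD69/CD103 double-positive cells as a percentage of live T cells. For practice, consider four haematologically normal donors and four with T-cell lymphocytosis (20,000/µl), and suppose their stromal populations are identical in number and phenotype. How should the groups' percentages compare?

Let's write down the fraction we actually measure. On top we have CD69/CD103 double-positive cells, and underneath we have every live T cell released from the tissue. The uvea, especially the choroid, is densely vascular, and these eyes have not been perfused. Mincing releases the trapped blood, and CD3 beads collect its T cells along with the stromal ones.

Could blood cells masquerade as residents? Circulating T cells rarely carry both markers, and an hour of digestion might induce some CD69 but hardly any CD103. Unless a donor has an unusual CD103-positive clone, the numerator is fairly safe. The denominator is where blood enters, and that error would cancel between groups only if both contributed similar numbers of blood T cells.

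We can put rough numbers on it. Suppose an eye retains 10 µl of blood and yields 50,000 stromal T cells, 40% of them double-positive. At a normal 1,500 T cells/µl, blood adds 15,000 cells, and we read 20,000 out of 65,000, or 31%. At 20,000/µl, it adds 200,000, and we read 20,000 out of 250,000, or 8%. These inputs are illustrative, but even one retained microlitre would give 39% against 29%. For the effect to vanish, we would need almost bloodless tissue or a far larger stromal population, and neither is likely in uninflamed uvea. Fc block and fluorescence-minus-one controls cannot help, because these are real, correctly stained T cells.

So we should expect a lower percentage in the lymphocytosis group, plausibly severalfold lower, despite identical stromal populations. To compare the stroma, we should stain sections for CD3, CD69 and CD103 with a vessel marker such as CD31 and count only extravascular cells. Double-positive counts per tissue mass would also largely avoid the dilution, whereas rinsing alone will not reliably empty the vessels.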